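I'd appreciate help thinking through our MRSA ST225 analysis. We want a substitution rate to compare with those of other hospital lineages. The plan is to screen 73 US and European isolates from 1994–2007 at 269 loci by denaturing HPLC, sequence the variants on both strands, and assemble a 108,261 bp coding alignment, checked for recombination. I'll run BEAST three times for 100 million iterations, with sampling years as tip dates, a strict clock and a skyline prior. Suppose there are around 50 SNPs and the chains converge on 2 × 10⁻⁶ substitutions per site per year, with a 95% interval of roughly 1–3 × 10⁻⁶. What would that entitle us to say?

Your numbers imply about 0.22 substitutions per lineage per year across the alignment, or roughly three over the sampling window. That is modest but usable signal. Convergence alone doesn't show that the dates supply it, especially if older isolates are mostly American and newer ones European. I would check that shuffling dates, including within clades, destroys the estimate, and that a relaxed clock agrees.

For the comparison, your method's errors won't cancel against those of whole-genome sequencing. Sequencing both strands removes false variants but cannot recover those that denaturing HPLC missed. However, a well-run screen might miss roughly a tenth, whereas it would need to miss around half to alter a comparison at your precision.

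You are also measuring coding sites, while other estimates may include intergenic DNA or only synonymous sites. Most of the genome is coding, so even a doubled intergenic rate would raise the overall figure by only roughly 15–20%. That is small beside your threefold interval, provided the loci weren't chosen for known variability. Synonymous-only rates and those calibrated over much longer periods aren't directly comparable.

With the date check passed, you could say that these ST225 coding loci accumulated about 2 × 10⁻⁶ substitutions per site per year (95% interval 1–3 × 10⁻⁶), or roughly one every four to five years across the alignment. You can reasonably compare that with recombination-filtered, tip-dated rates from other hospital lineages over similar periods. It would support broad similarity or reveal a severalfold difference, but would not rank lineages differing by 50%.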